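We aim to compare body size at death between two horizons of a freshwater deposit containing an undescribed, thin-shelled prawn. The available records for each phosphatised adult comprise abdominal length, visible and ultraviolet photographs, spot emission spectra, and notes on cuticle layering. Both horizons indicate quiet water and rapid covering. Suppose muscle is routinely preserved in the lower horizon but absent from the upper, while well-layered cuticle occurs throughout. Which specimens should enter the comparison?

Only specimens containing their own body muscle will enter as deaths. Layering will not qualify a specimen, because thin-shelled prawn moults can retain endocuticle lamination, including the finest inner layers. Evidence for this is confined to one freshwater species, but the risk for ours is that sizes at moulting would be mixed with sizes at death.

In the lower horizon, muscle will be located on the photographs and checked against spectra of known local muscle and cuticle, since both fluoresce. Cuticle-only specimens will be excluded as probable moults, with carapace loss from an articulated body as support. Unclear specimens will remain unassigned. This scheme is practicable, but its accuracy is not established, and it may omit carcasses whose muscle was lost.

In the upper horizon, missing muscle does not indicate moulting, and there are no muscle-bearing carcasses against which to validate layering. Its lamination-only specimens will be indeterminate.

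We will therefore report size at death for the lower horizon's carcasses, describe the upper horizon's lengths simply as sizes of remains, and make no mortality comparison between them.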